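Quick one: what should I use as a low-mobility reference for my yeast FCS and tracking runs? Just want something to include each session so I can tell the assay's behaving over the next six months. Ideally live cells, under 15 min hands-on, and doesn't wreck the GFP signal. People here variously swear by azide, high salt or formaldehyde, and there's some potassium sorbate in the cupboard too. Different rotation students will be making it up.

Use high salt. It slows diffusion through crowding, keeps cells alive, preserves GFP and is hard to get wrong.

1. Make one batch of your imaging medium with 1.6 M NaCl, filter it and aliquot it for everyone.
2. Attach log-phase cells to concanavalin A-coated glass and measure the untreated baseline.
3. Add an equal volume of stock, giving 0.8 M.
4. Measure 2 to 10 minutes later at a fixed temperature, before cells adapt much.

Log both values, and set your acceptable range from the first five sessions. If FCS bleaches too much, drop to 0.5 M and stay there.

Azide varies with glucose and pH, and a sugar-free wash beforehand can weaken its effect, so results depend on who prepares the cells. Sorbate acidifies cells and dims GFP. Formaldehyde kills them, but is useful for occasionally checking your tracking noise floor.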